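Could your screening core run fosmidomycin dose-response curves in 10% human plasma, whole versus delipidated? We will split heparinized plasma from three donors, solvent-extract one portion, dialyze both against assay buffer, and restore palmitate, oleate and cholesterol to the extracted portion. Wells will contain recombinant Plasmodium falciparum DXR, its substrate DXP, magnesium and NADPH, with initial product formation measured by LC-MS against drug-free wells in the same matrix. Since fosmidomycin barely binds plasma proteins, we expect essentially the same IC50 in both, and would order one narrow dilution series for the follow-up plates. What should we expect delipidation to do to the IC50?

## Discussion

Fosmidomycin is small, very polar and anionic, so I don't expect it to partition into lipoproteins or compete much for albumin's fatty acid sites. Its free fraction should be near one in both matrices. Any shift would have to come from something else that sets the IC50, chiefly DXP, magnesium, NADPH or the amount of active enzyme.

The drug competes with DXP and chelates the active site metal. Heparin avoids the magnesium depletion that EDTA or citrate would cause, and dialyzing both portions against the same buffer should largely equalize phosphate, calcium and free magnesium. Dialysis should also reduce residual solvent. The restored fatty acids will mostly sit on albumin at physiological loading, leaving little to bind magnesium or disturb the enzyme.

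Could something removed and never restored matter? Phospholipids, triglycerides and intact lipoproteins will be missing. In living parasites, lipid supply could alter growth and drug sensitivity, but these wells contain only a soluble enzyme with no lipid requirement, and there is no uptake step. Extraction might also inactivate plasma phosphatases or other enzymes that consume DXP or NADPH, though with tenfold diluted plasma and initial rates, that difference should be small.

Losing phospholipids could change ion suppression in the LC-MS. However, each curve is normalized to drug-free wells in its own matrix, so a constant signal factor cancels, as would a modest change in enzyme activity. Fosmidomycin's slow onset of inhibition makes the apparent potency depend on timing, but that applies equally to both arms.

I expect delipidation to leave the IC50 essentially unchanged, within ordinary assay scatter, and I'm fairly confident of that. I would go ahead as planned and order the single narrow dilution series, centered on the IC50 from the initial curves.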